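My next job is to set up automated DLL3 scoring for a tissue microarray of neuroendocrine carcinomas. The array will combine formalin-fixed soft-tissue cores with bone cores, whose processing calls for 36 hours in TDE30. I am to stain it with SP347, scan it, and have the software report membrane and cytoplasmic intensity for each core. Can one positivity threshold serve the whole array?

Sharing a slide equalises staining, but it cannot undo earlier processing. That much TDE30 weakens true DLL3 signal in cell blocks. I could lower the threshold for bone, except that the same treatment can give negative cells membranous staining, which the software would count. That observation is only qualitative and confined to A549, and I don't know whether either effect carries into bone.

So I need controls on the array. I'll fix known negative and low-positive tissue in formalin for 24 hours, halve each, and give one half the longest decalcification we allow, leaving its partner untreated. I'll stain serial sections with SP347 and a negative reagent control, then compare pattern and intensity. New signal in the negative means false positives, probably detection background if the reagent control matches. A dimmer low-positive means under-scoring.

For new bone, I'll request Kristensen solution (1:1 8 N formic acid and 1 N sodium formate), which causes no detectable loss in cell blocks.

I'll use one threshold if both controls are unchanged. Otherwise, I'll withhold membranous-only, weak and negative bone scores and request better-preserved cores.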